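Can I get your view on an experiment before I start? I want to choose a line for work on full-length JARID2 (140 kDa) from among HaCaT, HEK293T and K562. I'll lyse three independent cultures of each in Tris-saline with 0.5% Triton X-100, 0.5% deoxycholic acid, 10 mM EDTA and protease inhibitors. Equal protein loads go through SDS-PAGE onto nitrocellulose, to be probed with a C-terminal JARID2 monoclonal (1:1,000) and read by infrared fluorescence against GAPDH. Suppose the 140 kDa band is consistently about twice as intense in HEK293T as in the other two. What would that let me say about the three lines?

You could say that, under your culture conditions, HEK293T yields roughly twice as much full-length JARID2 per unit of extracted protein as HaCaT or K562, and that those two are similar to each other. If abundant endogenous full-length protein is your criterion, HEK293T is the sensible choice.

Three independent cultures giving the same pattern make a one-off loading or culture difference unlikely. Infrared fluorescence has a wide linear range and is well suited to measuring a twofold difference, provided neither band is saturated. With equal protein loaded, similar GAPDH signals would confirm that the lanes are comparable.

Antibody cross-reactivity would be a real concern if you were naming a new JARID2 form from a band of unexpected size. Here you are measuring a band at the expected full-length position with a monoclonal raised against the protein. To mislead you, an unrelated protein would have to bind that antibody, run at the same position and be more abundant in HEK293T, and nothing you describe suggests that. Any shorter C-terminal forms would run separately and would not enter your 140 kDa measurement.

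The result describes steady-state abundance of the full-length form, so it does not mean twice as many molecules per cell or twice the activity. For choosing a line, it is enough to go ahead with HEK293T, with the other two available as lower-expressing comparisons.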